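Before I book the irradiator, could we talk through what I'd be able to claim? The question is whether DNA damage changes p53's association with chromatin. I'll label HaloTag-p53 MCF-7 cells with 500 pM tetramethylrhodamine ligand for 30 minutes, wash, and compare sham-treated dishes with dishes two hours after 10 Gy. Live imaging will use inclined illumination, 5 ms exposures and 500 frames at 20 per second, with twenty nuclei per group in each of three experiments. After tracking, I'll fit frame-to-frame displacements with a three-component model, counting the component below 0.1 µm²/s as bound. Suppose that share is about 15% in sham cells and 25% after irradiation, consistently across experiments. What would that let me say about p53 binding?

You could say that a larger share of tagged p53 is chromatin-associated two hours after irradiation, rising from about 15% to 25% of tracked molecules, or roughly 1.7-fold.

My first thought is whether 50 ms between frames loses the fast molecules. At a few µm²/s, they would move roughly 0.7 to 1 µm per frame, so some will leave focus or fail to link, making both bound percentages somewhat high. But could that produce the difference? The bound-to-mobile ratio goes from 0.18 to 0.33, so with binding unchanged, you'd have to capture mobile molecules only about half as efficiently after irradiation. With the same optics, sparse labelling and tracking settings, that is implausible. If anything, damage-induced tetramerisation would slow the mobile p53 and make it easier to follow. Your 5 ms exposures also limit blur in both groups.

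So I'd book it, and report increased chromatin association under these imaging conditions, using the three experiments as your replicates. The bound component covers both specific and nonspecific binding, so "chromatin-associated" is the right description.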